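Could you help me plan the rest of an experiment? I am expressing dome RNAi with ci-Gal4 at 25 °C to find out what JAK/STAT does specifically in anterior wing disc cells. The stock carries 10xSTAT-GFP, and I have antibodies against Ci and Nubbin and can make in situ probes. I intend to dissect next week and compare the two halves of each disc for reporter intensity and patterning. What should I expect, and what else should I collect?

Expect both halves to change, with reporter activity below normal in the anterior and above normal in the posterior. The pathway restricts expression of its ligand, Unpaired (Upd). Your depleted cells will make more of it, and their posterior neighbours still have the receptor to respond. Comparing halves would count that gain as part of your knockdown.

1. Add a cross with dominant-negative Dome now. This receptor lacks the intracellular domain and traps Upd, so it inhibits without the same effect next door. Its block may be milder, but it is the better tool for your question about anterior cells.

2. Collect driver-only discs of the same age and image everything identically. After background subtraction, divide experimental anterior by control anterior, and experimental posterior by control posterior. These first two steps matter most.

3. Probe for upd from early to late third instar. Its broad distal expression normally resolves into five hinge spots. Look for stronger, unresolved expression in the RNAi territory. For independent support, see whether stat92E mutant clones retain upd in the pouch.

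4. Score posterior fate. The added signalling can reduce the notum marker mirror and induce ectopic wing, which your Nubbin antibody will reveal.

5. If ectopic wings appear, coexpress the truncated receptor with the RNAi. The hairpin must target the deleted intracellular region, or it will silence the trap too. The wings should disappear if escaping ligand is responsible.

Do not use a posterior driver as a reciprocal control. Posterior cells need JAK/STAT to counter Engrailed's effects on survival and cycling, so that compartment shrinks severely when inhibited.

The size and reach of the posterior increase are not established, so measure them in your discs. Evidence for rescue by the trap rests on wing fate, which makes GFP worth imaging in that cross too. None of these tests will show that Stat92E represses upd directly.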